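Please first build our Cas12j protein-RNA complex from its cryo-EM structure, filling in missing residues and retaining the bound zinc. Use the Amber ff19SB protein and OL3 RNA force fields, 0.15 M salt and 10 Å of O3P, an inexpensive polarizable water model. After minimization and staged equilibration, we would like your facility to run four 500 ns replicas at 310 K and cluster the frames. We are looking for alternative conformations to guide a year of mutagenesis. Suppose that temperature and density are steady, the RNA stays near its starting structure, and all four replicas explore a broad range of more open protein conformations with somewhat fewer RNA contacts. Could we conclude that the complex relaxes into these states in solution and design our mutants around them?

Steady temperature and density tell me that the thermostat and barostat work, but what is making the protein open? Rebuilt loops could start out strained, and a poorly described zinc could slip from its ligands. Either would show up first as a local distortion, and staged equilibration should relieve much of the strain. Neither is my leading explanation for broad opening in every replica.

Is the box too small? Ten ångströms of padding leaves about twenty between periodic images, so a domain swinging out by ten could bring them within interaction range. That could distort states that are already open, although it is less likely to start the opening.

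What about the water? Its dipoles respond to the local electric field throughout the run, while ff19SB and OL3 charges remain fixed. Beside a lysine, glutamate or phosphate, water can polarize further and bind more tightly, but the competing salt bridge gets no matching reinforcement. These force fields were not tuned for that competition, and ff19SB is normally paired with OPC. Each time a contact briefly breaks, water may therefore be slightly too good at keeping it broken. Just 0.2 kcal/mol across twenty contacts totals 4 kcal/mol, enough to shift populations several hundredfold at 310 K. The result would be a more open protein with fewer RNA contacts, exactly as described.

Would the stable RNA or agreement between replicas reassure me? Stacking and base pairing can hold RNA together while the protein loosens, and all four replicas share the same energy function, so they would reproduce the same bias.

I would not design mutants from these clusters yet. Solvent-driven opening is a substantial risk, though I cannot say it is certain, since Cas12j may really be flexible. First run matched replicas in OPC with compatible ions, giving both solvents enough padding for the open states. Commit the year of mutagenesis only to conformations that also recur in OPC.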